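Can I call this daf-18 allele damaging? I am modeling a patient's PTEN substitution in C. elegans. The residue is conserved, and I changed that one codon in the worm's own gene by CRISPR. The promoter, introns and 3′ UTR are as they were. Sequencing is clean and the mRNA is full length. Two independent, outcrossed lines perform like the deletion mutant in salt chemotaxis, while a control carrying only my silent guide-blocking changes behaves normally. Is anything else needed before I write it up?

Yes, you can call it damaging in the worm, and you need no new construct.

There is a similar situation in which a null phenotype misleads. When human PTEN cDNA replaces the daf-18 reading frame between the native promoter and 3′ UTR, it can be transcribed yet fail to rescue, although the protein is capable. That calls for a rebuild with GFP::T2A ahead of PTEN, the unc-54 3′ UTR behind it and the selection cassette left downstream.

You inserted no cDNA, however. Your animals use the endogenous gene with its normal structure, and your silent-edit control shows that the accompanying changes are tolerated. The independent, outcrossed lines also make a background mutation unlikely.

Finish with the ordinary comparison. Run both lines, the silent control, wild type and the deletion on the same day. Score each plate as (A−B)/(A+B), with A animals in the salt zone and B in the control zone, and treat plates as replicates. Report that the substitution impairs DAF-18 function in this behavior, which supports, without proving, a similar effect in human PTEN.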